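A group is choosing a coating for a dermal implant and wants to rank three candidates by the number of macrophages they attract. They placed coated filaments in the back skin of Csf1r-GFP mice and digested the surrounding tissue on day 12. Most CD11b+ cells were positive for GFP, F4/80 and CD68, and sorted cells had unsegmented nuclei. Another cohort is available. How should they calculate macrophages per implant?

A marker gate counts every cell that carries the markers, whatever its origin. In inflamed mouse skin, Ly6G+ cells that probably do not come from monocytes can express Csf1r-GFP, F4/80 and CD68 while looking mononuclear.

Write the gated count as M + L, where M represents monocytes/macrophages and L represents these Ly6G+ cells. Requiring another feature shared by both removes neither term. Waiting until day 12 does not remove L either, since these cells can accumulate after monocytes. Two coatings with equal totals could therefore have very different values of M. Separating the terms requires a marker on which they differ, which leads to these steps.

1. Add Ly6C and Ly6G to the panel. Choose clone 1A8 for Ly6G, because anti-Gr-1 binds both antigens.
2. Gate live CD11b+ singlets, since doublets can imitate mixed phenotypes. Exclude CD19+, CD90+ and NK1.1+ events, and use counting beads to obtain the number per implant, N.
3. Measure the Ly6G+ fraction, g. It follows that M is at most N × (1 − g). This is a ceiling because dendritic cells and eosinophils may remain.
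4. Separate Ly6C+Ly6G− from Ly6C+Ly6G+ cells, then read GFP, F4/80 and CD68 within each against fluorescence-minus-one controls.
5. Examine doubtful populations in separate CX3CR1-GFP mice, where absent signal argues against monocyte origin. Surface CD115 is unreliable in digested inflamed skin.
6. Repeat at early and second-week times, because the leading population may change.

Rank the coatings using the Ly6G− cells that carry the macrophage markers, and list Ly6G+ cells separately by phenotype.

The full overlap is known from virus-infected skin, and its frequency around sterile implants is uncertain. Step 3 settles whether it matters here. If g is small for every coating, the original counting approach stands.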